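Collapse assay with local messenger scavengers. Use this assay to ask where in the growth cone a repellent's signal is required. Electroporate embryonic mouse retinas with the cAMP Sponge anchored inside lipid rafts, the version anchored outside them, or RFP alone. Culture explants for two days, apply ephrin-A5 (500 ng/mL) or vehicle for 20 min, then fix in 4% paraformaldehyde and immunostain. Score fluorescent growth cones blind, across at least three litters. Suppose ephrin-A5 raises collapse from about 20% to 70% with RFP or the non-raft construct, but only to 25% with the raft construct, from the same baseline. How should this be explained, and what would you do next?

Let's follow one growth cone. For two days it advances with a cAMP buffer on its membrane. Then ephrin-A5 binds its EphA receptors, messengers change within minutes, and actin withdraws. At 20 minutes we fix it, well within the usual collapse window, as the 70% response in controls confirms. With the raft sponge, the induced rise shrinks from 50 points to 5.

Could the anchored protein simply be crowding the rafts? The non-raft version shows that membrane expression of the sponge is tolerated, although it doesn't load the same domain. To explain our result, crowding would have to remove about 90% of the response while sparing axon growth and baseline morphology. Short lipid anchors are generally well tolerated, so that is much less likely than the sponge binding cAMP as designed.

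Could two days of buffering have changed the growth cone before ephrin arrived? The unchanged baseline argues against general sickness. It leaves open whether local cAMP relays the signal or keeps the machinery ready, but either would be a local requirement.

We should therefore read this as showing that ephrin-A5-induced collapse requires cAMP signalling in or near lipid rafts, while buffering it at non-raft membrane has no detectable effect. Next we'd confirm with a raft-anchored sponge mutated so that it cannot bind cAMP, at matched expression, expecting collapse near 70%. Then we'd image raft and non-raft cAMP sensors during ephrin addition, and test whether light-driven cAMP production at rafts promotes retraction, to establish the timing and direction of the signal.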